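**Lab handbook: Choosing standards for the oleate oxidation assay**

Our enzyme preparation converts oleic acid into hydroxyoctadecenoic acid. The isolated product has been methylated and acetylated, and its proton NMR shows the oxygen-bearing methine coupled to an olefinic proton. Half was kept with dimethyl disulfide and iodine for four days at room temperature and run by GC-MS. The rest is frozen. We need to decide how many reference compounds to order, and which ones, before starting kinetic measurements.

The NMR coupling shows that the acetate is allylic. It will mainly be replaced by a methylthio group at either end of the three-carbon allylic unit, with a double bond retained. One enzyme product therefore gives two thioethers, and ordering a standard for each could mean buying a compound the enzyme never makes.

1. **Search first for mass 342.** The thioethers lie 12 below the starting ester, 354. Expect roughly 60% after four days but little after one. Searching for simple addition at 448 misses them.
2. **Calculate their fragments.** Call the masses of the groups flanking the unit R and R′. Cleavage beside the sulfur-bearing carbon gives 86 + R for one isomer and 86 + R′ for the other. A C8–C10 unit, with flanks of 113 and 143, would give 199 and 229.
3. **Read across each peak.** Positional isomers overlap, so record unresolved peaks as mixtures. A small earlier peak with a matching spectrum is probably cis material.
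4. **Use mass 436 as support.** These tris(methylthio) compounds make up only about a quarter of the mixture and may give several stereoisomer peaks. They cleave between sulfur-bearing carbons to give 60 + R and 60 + R′.
5. **Confirm the thioethers by NMR in CDCl3.** Signals near 5.17 and 5.40 ppm with 15 Hz coupling show a trans alkene. The sulfur-bearing methine appears near 2.99 and the S-methyl near 1.97.
6. **Hydrogenate the frozen portion over Adams' catalyst before any hydrolysis.** Acetylate and methylate as needed, then locate the oxygen by alpha cleavage. The thioethers cannot supply this position.
7. **Order one standard per confirmed starting isomer.** Oxygen marks one end of the unit, and the original double bond joins the other two carbons. In the example, oxygen at C10 means an 8-ene.

These proportions rest on limited model chemistry. Recheck them if you alter time, temperature or iodine loading.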